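**Testing under demand**

A trait needed only in hard conditions can seem absent or useless in easy ones.

Grey mould mutants that detoxify reactive oxygen poorly infect detached tomato leaves almost normally, yet struggle on attached leaves of other plants. Possibly the tomato leaves fight back too weakly to expose them, though this is untested.

Well-fed Syrian hamsters in cold and short days take months to hibernate, so a brief study may miss the ability altogether. Gradually reducing food after cold acclimation supplies a strong trigger and brings hibernation forward.

**Exercise**

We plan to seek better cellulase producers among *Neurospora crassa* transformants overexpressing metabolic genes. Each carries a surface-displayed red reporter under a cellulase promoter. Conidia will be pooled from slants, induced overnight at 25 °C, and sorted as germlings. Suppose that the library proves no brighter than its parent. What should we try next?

**Solution**

The screen examines a supply system before much is asked of it. While supply exceeds need, improving it changes nothing. Overnight germlings correspond to the undemanding leaf and the full food dish, so useful clones may be missed. Unlike the hamsters, however, the fungus probably needs more work rather than less food.

In *Trichoderma reesei*, glycosylation and degradation libraries can resemble the parent early, probably because secretion is still light, and metabolic libraries may do the same. Hypersecretors can be recovered by inducing mycelium on 2% cellulose for about 72 hours and sorting protoplasts, which retain usable reporter signal.

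Whether this transfers to *Neurospora* needs checking. Keep the library, find when secretion rises strongly, and digest the walls then. Confirm that fluorescence remains, and look for a tail beyond the parent. Sort it into medium with 1 M sorbitol, and verify the clones by flask assay.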